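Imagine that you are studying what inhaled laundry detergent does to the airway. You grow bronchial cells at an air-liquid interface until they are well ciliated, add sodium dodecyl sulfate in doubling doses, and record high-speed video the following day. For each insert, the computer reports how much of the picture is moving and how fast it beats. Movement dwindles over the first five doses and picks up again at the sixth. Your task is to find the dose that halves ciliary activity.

Most of you would discard videos with little movement and fit the rest. That keeps dose six, where the cells may be dead. Area and frequency share one source, fluctuating pixels, so they can fool you together. Drifting debris might be responsible, though the cause is unsettled.

So ask first whether each filmed insert is alive. Save basolateral medium for lactate dehydrogenase before filming. Afterward, wash, measure resistance, run resazurin and section some inserts. Subtract the blank from both sample and matched vehicle signals, divide sample by vehicle, and multiply by 100.

If that viability is under 50%, and enzyme leakage, barrier collapse or cell loss confirms it, label the insert cytotoxic and take it out of both curves. Living inserts with little movement stay in the area curve. Use their frequency only when you see beating above the noise.

Nobody has validated that 50%, so check it against pilot histology before fixing it. Then see whether your answer holds at 30%, at 70% and with everything included.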